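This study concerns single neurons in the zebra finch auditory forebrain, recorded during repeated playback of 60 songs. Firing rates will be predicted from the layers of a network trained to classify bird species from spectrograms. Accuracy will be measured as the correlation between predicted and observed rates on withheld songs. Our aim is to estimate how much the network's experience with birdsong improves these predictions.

Auditory responses are partly predictable from a spectrogram alone, and a newly initialized network usually preserves most of that information. A network with permuted trained weights may discard it, which would exaggerate the contribution of experience.

Our reference will therefore be the classifier built with default initialization under five seeds. It will share the trained model's fixed preprocessing and inherit none of its weights or normalization statistics.

Before testing, we will fit the classifier's input spectrogram to the firing rates using an identical regression and lag window. We will accept the reference if its early layers perform comparably. If they perform much worse, we will examine their activations for saturation or silence and review the construction.

The primary outcome will be trained accuracy minus mean reference accuracy at each layer. It will appear alongside the best acoustic baseline, selected on validation songs from candidates that include a cochleagram and a log-mel spectrogram. Support for the expected ordering comes from monkey cortex, so the input comparison also tests whether it holds in finches.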